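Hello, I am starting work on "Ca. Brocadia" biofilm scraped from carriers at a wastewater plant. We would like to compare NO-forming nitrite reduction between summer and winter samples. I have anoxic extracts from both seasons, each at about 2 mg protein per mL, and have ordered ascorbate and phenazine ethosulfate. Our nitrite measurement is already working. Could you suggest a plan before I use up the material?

Make still incubation your default, and settle the question of mixing on pooled extract first. In "Ca. Kuenenia", more headspace improves activity, likely by removing NO, whereas shaking has been seen to diminish it. That observation has limited support and may not carry over to Brocadia.

Make up an anoxic mixture of 200 mM phosphate (pH 6.2), 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 30 µg/mL pooled protein. Initiate with 0.5 mM nitrite and crimp 0.3 mL aliquots into 20 mL vials.

Leave half standing and shake the rest, keeping headspace identical and giving each group its own enzyme-free blanks. Track nitrite in replicate vials for two to four hours at 30 °C, away from light. Adjust the protein if depletion is faint or nonlinear.

For each group, subtract the blank rate and divide µM/s by mg/mL to obtain nkat/mg. Choose shaking only if it is clearly better. Confirm that activity requires both ascorbate and mediator, then assay both seasons under the one condition you selected.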